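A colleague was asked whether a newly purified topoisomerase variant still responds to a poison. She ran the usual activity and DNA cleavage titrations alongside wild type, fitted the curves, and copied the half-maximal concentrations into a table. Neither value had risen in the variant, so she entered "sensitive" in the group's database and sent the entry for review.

A half-maximal cleavage concentration marks the midpoint of an enzyme's own curve, however low that curve is. A resistant variant can therefore keep its CC50, or even lower it, while the drug breaks hardly any DNA. A normal catalytic IC50 does not exclude this. Change the entry to "potency retained, classification undetermined". From matched reactions, measure cleavage at saturation as a percentage of input DNA, subtract each enzyme's drug-free baseline, and divide the variant's result by the wild type's. Restore "sensitive" only if that plateau is preserved. A marked fall supports resistance.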